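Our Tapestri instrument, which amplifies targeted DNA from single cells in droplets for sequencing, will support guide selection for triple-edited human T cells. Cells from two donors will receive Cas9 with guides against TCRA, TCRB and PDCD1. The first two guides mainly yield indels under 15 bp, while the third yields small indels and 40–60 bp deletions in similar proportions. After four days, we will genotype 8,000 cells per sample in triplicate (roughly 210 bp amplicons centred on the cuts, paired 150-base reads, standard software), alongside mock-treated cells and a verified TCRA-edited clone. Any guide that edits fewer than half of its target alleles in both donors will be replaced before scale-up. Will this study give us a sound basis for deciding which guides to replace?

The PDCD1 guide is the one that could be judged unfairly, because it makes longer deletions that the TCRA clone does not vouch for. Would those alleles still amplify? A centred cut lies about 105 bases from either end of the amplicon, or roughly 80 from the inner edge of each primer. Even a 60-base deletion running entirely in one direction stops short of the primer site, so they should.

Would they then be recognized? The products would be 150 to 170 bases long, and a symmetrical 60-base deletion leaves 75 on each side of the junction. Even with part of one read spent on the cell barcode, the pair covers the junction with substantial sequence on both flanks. Yet covering the junction helps only if the shortened molecules survive library preparation and pass the per-cell filters. How bad would it be if they did not? Take 30 small indels, 30 longer deletions and 40 intact alleles. The true 60% becomes 43% if the longer class is discarded, or 30% if it is scored as intact. Either figure would condemn an adequate guide, and more cells or donors would only repeat the error.

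Whether that loss really occurs cannot be calculated from your amplicon layout. Experimental testing of the method suggests that deletions beyond roughly 40 bases can be markedly under-reported in amplicons this short. Support for that is limited, and poor recovery of short products is only a suspected cause.

The study should therefore judge the two receptor guides fairly, but I would not let it reject the PDCD1 guide yet. First run bulk and single-cell sequencing on one edited population, and rely on the droplet figure only if it recovers a similar share of 40–60 base deletions. Otherwise, judge that guide by bulk sequencing.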